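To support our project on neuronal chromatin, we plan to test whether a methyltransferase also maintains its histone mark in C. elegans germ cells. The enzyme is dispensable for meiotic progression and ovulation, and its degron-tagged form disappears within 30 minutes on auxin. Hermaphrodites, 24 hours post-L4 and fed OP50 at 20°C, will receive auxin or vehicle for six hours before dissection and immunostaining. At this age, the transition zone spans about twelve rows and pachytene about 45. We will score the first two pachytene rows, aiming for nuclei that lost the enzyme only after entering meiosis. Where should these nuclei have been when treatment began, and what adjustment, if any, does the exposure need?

Nuclei move proximally through the gonad during treatment, so I need to trace the scored ones backward. In young adult hermaphrodites at 20°C, the usual rate is roughly one row per hour. With a twelve-row transition zone, the first two pachytene rows lie thirteen and fourteen rows beyond its start. Six hours earlier, those nuclei would have been around rows seven and eight, and the enzyme would have disappeared about half a row later.

That puts depletion after meiotic entry, provided that the zone marks early prophase, treatment leaves movement intact, and the rate applies here. The enzyme is dispensable for meiotic progression and ovulation, so its loss should neither shift the boundaries nor alter the flow. These fed, day-one adults still have sperm and should be ovulating steadily. Any slowing from auxin or handling would mean the nuclei started closer to pachytene, which is harmless for this purpose.

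The rate is my softest number, since it is a remembered approximation. For the plan to fail, nuclei would have to move fast enough to have been premeiotic when degradation began, perhaps still replicating and diluting the mark with new histones. The distal edge of the transition zone is ragged and can include such nuclei. But reaching back to that edge requires about twelve rows in six hours, twice the usual speed. Even at one and a half rows per hour, the scored nuclei would have started at rows four and five. Two rows per hour would also carry nuclei through all 45 pachytene rows in under a day, which fits poorly with an oogenic prophase lasting over two days and dominated by pachytene.

The scored nuclei should therefore have been in the middle of the transition zone, already in leptotene or zygotene, when auxin was applied. I see little risk that they lost the enzyme before entering meiosis, and would keep the six-hour exposure as planned.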